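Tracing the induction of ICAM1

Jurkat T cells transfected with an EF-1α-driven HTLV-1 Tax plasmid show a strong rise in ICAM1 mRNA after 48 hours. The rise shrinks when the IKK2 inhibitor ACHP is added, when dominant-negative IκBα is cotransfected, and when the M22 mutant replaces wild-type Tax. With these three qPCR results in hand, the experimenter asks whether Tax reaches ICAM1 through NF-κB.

In T cells, NF-κB activity helps keep Tax protein stable. All three manipulations can therefore deplete Tax, even with an NF-κB-independent promoter and steady mRNA, so their agreement cannot establish the route.

Quantify Tax by western blot in the cultures harvested for RNA. If it falls, titrate wild-type plasmid downward in uninhibited cells, holding total DNA constant, and compare ICAM1 induction at matched Tax protein. Only a shortfall at matched Tax supports an additional role for NF-κB. Laboratories report mixed results on this depletion, so check your own cells.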